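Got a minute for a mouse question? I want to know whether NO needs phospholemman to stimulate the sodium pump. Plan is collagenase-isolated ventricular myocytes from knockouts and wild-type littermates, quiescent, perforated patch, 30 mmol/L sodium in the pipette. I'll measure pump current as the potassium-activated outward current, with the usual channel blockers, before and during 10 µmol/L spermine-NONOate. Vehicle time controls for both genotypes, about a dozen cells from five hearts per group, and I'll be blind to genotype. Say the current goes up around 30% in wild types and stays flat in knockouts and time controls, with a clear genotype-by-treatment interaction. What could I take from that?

The main thing I would weigh is whether the knockout pump has room to respond. Phospholemman restrains the pump, partly by lowering its sodium affinity, so deleting it leaves the pump already disinhibited. With half-activation at roughly 15 to 20 mmol/L, your 30 mmol/L sodium puts it fairly high on its activation curve, and a small phospholemman-independent affinity gain could be missed. However, an independent increase in turnover or surface pump number should still show. And if NO has nothing left to do once the brake is removed, that is just what action through phospholemman predicts. This limits your sensitivity to a minor second route without undermining the main reading.

I would also consider whether the donor changes something other than pump current. Potassium channel contamination or released spermine would have to produce a 30% apparent rise, despite your blockers, and do so only in wild types. That is unlikely. Perforated patch preserves the soluble signalling machinery, and your time controls cover drift. Ouabain and spent donor would be simple confirmations.

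You could reasonably conclude that phospholemman is required for the stimulation of pump current by this NO donor in quiescent mouse ventricular myocytes at 30 mmol/L pipette sodium, most likely through relief of its inhibition. Report baseline current densities for both genotypes alongside the percentage changes. The result would not identify the kinase or modification involved, distinguish increased sodium affinity from increased maximal rate, or establish what endogenous NO does in beating cells.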